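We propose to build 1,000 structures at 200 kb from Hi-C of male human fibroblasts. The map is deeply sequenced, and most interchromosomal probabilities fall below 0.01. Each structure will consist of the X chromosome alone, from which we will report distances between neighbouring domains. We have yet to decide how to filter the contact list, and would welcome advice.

Review: Filtering a mass of weak observations gives me pause, since one threshold can eliminate a whole category of true ones. A strict sequence identity rule can make a cell clone vanish from tracking data, possibly because its reads all differ from the reference in the same place.

For that to do harm, the rejects must be something the calculation would use. Whole-genome models use rare interchromosomal contacts to place chromosomes, and need a cutoff near 0.002 because 0.008 distorts radial positions. Your structures, however, contain one chromosome. Contacts with the others have no partner to act on at any cutoff, and you report no nuclear positions.

Filter in the ordinary way. Discard the interchromosomal entries, apply your usual cutoff within X, and add the remaining contacts from most to least probable.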